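A stem-cell biologist would naturally assume that making germ-cell precursors requires the growth factor BMP4 at both stages of the protocol. Yet some rhinoceros cells do best without the second dose, possibly because the first provides enough.

Similarly, bacteria given no iron carrier can thrive when their medium includes casamino acids, a protein digest that itself delivers iron. A useful test carrier then looks worthless. In both cases, omitting an ingredient need not deprive the cells of it.

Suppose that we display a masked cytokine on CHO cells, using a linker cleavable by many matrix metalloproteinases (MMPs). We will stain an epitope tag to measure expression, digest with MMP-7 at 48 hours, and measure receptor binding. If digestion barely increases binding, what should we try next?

MMP-7 corresponds to the added factor, and CHO cells may be the unlisted supplier. If they cut first, a working switch will look unresponsive. Changing the medium would not suffice, because this source is alive.

For CHO this is a suspicion, drawn from HEK-293T, which expresses MMP-2, -11, -15, -16 and -17 and can almost fully activate such constructs, although reports vary. There, marimastat inhibits incompletely, while deleting all five genes can abolish the background.

Before adding more enzyme, substitute an equally long linker cut by 3C protease. If undigested binding drops, suspect the host. Profile its whole MMP family by RT-qPCR, knock out the expressed candidates, and check that the two linkers now give equally low backgrounds.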